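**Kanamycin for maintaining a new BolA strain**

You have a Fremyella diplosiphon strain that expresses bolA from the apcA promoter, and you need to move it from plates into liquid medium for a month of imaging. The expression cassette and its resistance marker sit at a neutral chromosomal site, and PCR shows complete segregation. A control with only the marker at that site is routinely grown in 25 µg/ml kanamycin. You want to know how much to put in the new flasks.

Use the same 25 µg/ml as for the control, and subculture on your normal schedule. A much lower dose, sometimes a tenth of the usual one, is called for when a replicating plasmid strongly expresses a protein that is harmful in excess. There, heavier selection probably favors cells with more plasmid copies, which then make enough protein to lyse. Your cassette is already in every copy of the chromosome, so kanamycin has no plasmid copy number to drive upward. You can start the imaging cultures without a dilution series.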